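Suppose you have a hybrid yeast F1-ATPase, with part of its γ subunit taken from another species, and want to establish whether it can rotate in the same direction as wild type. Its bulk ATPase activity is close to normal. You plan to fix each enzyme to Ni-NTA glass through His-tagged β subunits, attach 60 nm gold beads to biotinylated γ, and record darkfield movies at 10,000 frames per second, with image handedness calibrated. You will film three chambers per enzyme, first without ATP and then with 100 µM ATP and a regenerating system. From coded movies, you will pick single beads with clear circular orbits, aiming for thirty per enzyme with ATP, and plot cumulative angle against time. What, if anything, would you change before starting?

The claim at stake is that the hybrid can rotate in the wild-type direction, which requires convincing examples and no estimate of the active fraction. Nearly normal ATPase activity is encouraging, although hydrolysis could be uncoupled from rotation, so the movies are needed.

The enzyme first lands on the glass. With the usual N-terminal tags on β, it should stand with γ pointing into solution. An inverted molecule would appear to turn backwards, but it could hardly anchor through those tags and still carry a freely orbiting bead. Tilted molecules should mostly give distorted or obstructed paths and be excluded.

The bead may then bind γ, stick to the glass or join an aggregate. A loosely tethered bead can wander around a ring, but it will not accumulate turns steadily in one direction, and the recordings without ATP show how large that wandering is. Complexes that have lost the hybrid γ simply reduce the yield.

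At 100 µM ATP, I expect up to a few hundred revolutions per second with such a small bead. Even 500 would leave twenty frames per turn, and a whole 120 degree step between frames is still below the half turn at which direction becomes ambiguous. Aliasing is therefore unlikely. The regenerating system limits ADP accumulation, and any remaining inhibitory pauses flatten the trace without reversing its slope.

The optics or software could mirror the image, but handedness is calibrated and wild type passes through the same system. Choosing clear circular orbits favours well-behaved molecules, which would matter for a claim about the whole population. However, circularity does not favour either direction, and the movies are coded. Thirty beads across three chambers should be ample to exclude an isolated oddity.

I would run the experiment as planned, without changes. I expect the rotating hybrids to turn counterclockwise when viewed from the side that normally faces the membrane, as wild type does, and sustained ATP-dependent slopes of the same sign would establish the point. I am very confident that the design can identify the direction, and somewhat less sure that the hybrid will supply thirty good beads as readily as wild type.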